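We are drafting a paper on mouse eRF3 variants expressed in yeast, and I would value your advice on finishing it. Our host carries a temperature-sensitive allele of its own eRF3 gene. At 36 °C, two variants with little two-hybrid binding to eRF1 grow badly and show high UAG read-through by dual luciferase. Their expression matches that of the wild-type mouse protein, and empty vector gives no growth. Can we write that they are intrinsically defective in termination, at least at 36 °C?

Not yet, even with that qualification. Disabled yeast eRF3 may still be sitting on eRF1, shutting out weak binders that could manage alone. Neither of your controls tests this, and your reporter shares the problem.

I would shuffle the same constructs into a sup35 deletion strain, using 5-FOA to select against a URA3 plasmid carrying the yeast gene. Use promoter shutoff for any that prove inviable. Show by a species-specific blot that yeast eRF3 has disappeared. Bring along a partly impaired normal binder if you have one, as its score should hold steady.

Then repeat both assays at 36 °C. For percent read-through, divide the UAG firefly/Renilla ratio by the sense-codon ratio and multiply by 100. Whatever defect remains is intrinsic. If only the weak binders recover, put the temperature-sensitive protein back and see whether they worsen again. Retest your good complementers as well if the protein self-associates, since host subunits could be covering for them.

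Other groups' findings are mixed, so you need this direct comparison. Meanwhile, write that the variants "complement poorly in the temperature-sensitive background, possibly through competition with resident eRF3."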